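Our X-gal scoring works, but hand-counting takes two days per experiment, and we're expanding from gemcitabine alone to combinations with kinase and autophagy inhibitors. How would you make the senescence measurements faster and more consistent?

I'd move to automated 96-well imaging and score arrest directly. Bafilomycin can suppress X-gal staining for a week or more after washout in cells that otherwise look senescent, so any score requiring blue could falsely show clearance. Chloroquine may do likewise, though that's less certain.

1. Pulse with 10 µM EdU for 24 hours, fix, detect EdU, and add p21 antibody and DAPI.
2. Image about nine fields per well at 10x, and count enlarged, p21-positive, EdU-negative cells in CellProfiler.
3. Set thresholds from untreated controls on each plate, such as the 95th percentile for size and p21. Validate against one hand-counted gemcitabine-only experiment, since p21 can be weak in p53-mutant lines.
4. Report cell numbers alongside percentages to separate killing from reduced senescence.

Keep X-gal as a separate readout in parallel wells, checking that precipitate isn't hiding nuclei. If it alone drops, suspect interference.

Without an imager, use flow cytometry for EdU, p21 and DNA content. C12FDG (33 µM, 1 to 2 hours, with unstained controls for autofluorescence) suits gemcitabine alone but needs the same enzyme as X-gal.

Include inhibitor-only wells and confirm hits by lamin B1 loss and regrowth after washout.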